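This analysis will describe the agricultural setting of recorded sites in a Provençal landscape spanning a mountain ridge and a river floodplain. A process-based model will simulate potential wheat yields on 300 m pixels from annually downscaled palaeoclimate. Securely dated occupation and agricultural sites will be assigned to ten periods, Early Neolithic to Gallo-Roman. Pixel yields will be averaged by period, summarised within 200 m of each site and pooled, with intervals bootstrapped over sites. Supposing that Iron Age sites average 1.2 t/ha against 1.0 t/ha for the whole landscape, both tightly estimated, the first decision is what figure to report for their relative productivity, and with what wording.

The ratio is 1.2 divided by 1.0, a difference of 0.2 t/ha or 20%, provided both means come from the same Iron Age simulation. What needs examining is whether that figure fairly describes the setting of the recorded sites.

One concern is the 200 m radius. It encloses about 12.6 ha, against 9 ha for a pixel, so it samples the site's own pixel and its immediate neighbours, whereas fields may have extended farther. To erase the difference, a modestly larger circle would have to take in consistently poorer land across many sites. Downscaled climate and terrain are spatially correlated, so neighbouring pixels will usually be similar, and local mismatches will partly average out in pooling. A radius of several kilometres would approach the regional mean, but would no longer describe the immediate setting. Stating the radius is sufficient.

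A second concern is what the comparison represents. The landscape mean includes the ridge, while floodplain burial and uneven survey influence which sites are known. These could matter considerably for a claim that Iron Age farmers selected the best available arable land, or for a claim about all settlements that once existed. The stated aim, however, is to describe recorded sites within this landscape, and neither effect makes that description wrong.

The figure to report is therefore about 20% higher, with its bootstrap interval. Suitable wording would be: "Land within 200 m of recorded, securely dated Iron Age occupation and agricultural sites has a mean modelled potential wheat yield of 1.2 t/ha, about 20% above the mean of 1.0 t/ha for the whole study area in the same period."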